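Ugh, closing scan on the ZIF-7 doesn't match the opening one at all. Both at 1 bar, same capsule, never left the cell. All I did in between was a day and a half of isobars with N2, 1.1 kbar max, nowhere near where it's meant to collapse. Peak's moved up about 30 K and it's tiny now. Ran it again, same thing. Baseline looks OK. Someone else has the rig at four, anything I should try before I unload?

Yes, try baking it out in the cell, though it may not fully recover. My best bet is that the nitrogen has changed the sample. Unless the capsule is gas-tight, N2 gets into ZIF-7 at those pressures, and some may stay behind after venting, shifting the transition and leaving only part of the sample free to switch. A repeat scan needn't clear it if it never gets warm enough. Collapse thresholds also depend on the medium. Kilobar nitrogen can turn part of ZIF-4 into a dense, inactive polymorph, which baking is unlikely to reverse. ZIF-7 may differ, so check by diffraction.

First, spend five minutes confirming that the cell really is at 1 bar. Trapped pressure is the other easy explanation, and a few bar can move a sorption-driven transition a long way while barely registering on a kilobar gauge. Bring the cell to room temperature to thaw any plug, vent by the normal procedure, and check the transducer zero. Don't loosen a fitting to find out.

Then, if you need to use these isobars, unload now and bake only a portion offline, keeping the rest to measure how much still switches. Otherwise hold it at about 100 °C, if the cell, seals and capsule allow, for an hour or as long as you can spare. Use vacuum if available, or otherwise a helium purge or an open vent. Restore the original gas conditions and rescan at the opening rate. Work back from four to leave time for cooling and unloading, and if it won't all fit, do the bake offline. Even partial recovery of the position and area points to guests.

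If nothing changes, that could mean too short a bake, water or oil from the gas line, or structural damage, which gas exposure or repeated cycling can cause below the quoted collapse pressure. Weigh the capsule as soon as it is out, compare with its starting mass, and look for oil or deformation. If it was sealed and now bulges, treat it as pressurised. Keep the powder dry and get diffraction across the transition and TGA against unused material, then try overnight vacuum activation. Recovery implicates guests, while persistently broad or new reflections suggest damage or another phase.

Before handing over, save the pressure log and compare any early and late isobars at similar pressures. That may show when the change happened and which runs you can still use. Pair runs after the change with the closing scan, but fit dT/dp to pressurised points only, since gas may escape on venting.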